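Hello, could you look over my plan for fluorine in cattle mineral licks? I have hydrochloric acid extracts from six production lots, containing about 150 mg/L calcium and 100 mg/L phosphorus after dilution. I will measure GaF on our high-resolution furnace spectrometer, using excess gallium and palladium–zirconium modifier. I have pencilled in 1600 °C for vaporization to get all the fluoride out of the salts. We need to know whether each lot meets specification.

Plan on roughly 1300 °C instead. That makes GaF efficiently, whereas your hotter setting invites a calcium loss of around 20%, probably through CaF, and enlarges phosphate's positive bias. Either could misclassify a lot.

First, map the signal between 1000 and 1600 °C for one lick extract and one standard, and set the furnace just beyond the peak. Then verify recovery of 0.1 mg/L fluoride with your calcium and phosphate added separately, because my estimate has limited support. Any remaining phosphate background needs more dilution, since spiking cannot remove it.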